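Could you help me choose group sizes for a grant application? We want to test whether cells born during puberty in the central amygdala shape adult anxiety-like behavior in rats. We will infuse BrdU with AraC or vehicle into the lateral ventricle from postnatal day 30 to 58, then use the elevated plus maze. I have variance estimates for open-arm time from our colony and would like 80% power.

Your effect size depends on AraC actually removing those cells, and extra rats cannot compensate if it doesn't. Ventricular infusion chiefly affects periventricular progenitors, and limited evidence suggests that both drugs miss lateral regions. Budget for a pilot first, moving BrdU to daily intraperitoneal injections in both arms. Measure knockdown, 1 − (mean AraC count ÷ mean vehicle count), in the central amygdala and a periventricular reference. If both respond, we can size the maze study. If neither does, revisit delivery and dose. If only the reference responds, validate local delivery or propose another region.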